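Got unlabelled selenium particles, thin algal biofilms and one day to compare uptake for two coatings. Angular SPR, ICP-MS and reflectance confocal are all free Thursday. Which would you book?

I'd book ICP-MS. It measures selenium directly, so it gives the cleanest comparison between coatings. SPR sees only the bottom few hundred nanometres, and algal cells can scatter enough to confuse reflectance confocal.

- Expose at least three films per coating to the same selenium concentration for a fixed time, say two hours. Include undosed films and dosed substrates without algae.
- Rinse each three times in the same way, and keep the dosing suspensions to check the actual dose.
- Digest in nitric acid and peroxide using the facility's closed-vessel method, since selenium can be lost on open heating. Dilute to about 2 percent acid.
- Measure selenium-78 with a collision or reaction cell, ideally using hydrogen. Include a spiked digest, because residual carbon can inflate the signal.
- Report selenium per area, or per biomass measured on parallel films.

Ask about digestion now, as it is the likely bottleneck, and do the exposure and digestion on Wednesday if you can.

The result includes both internalised particles and those firmly stuck to the film. If by uptake you mean penetration depth, choose confocal instead, with chlorophyll fluorescence to locate the algae and undosed films to set the background. SPR is better only for timing arrival at the base of films already grown on sensors.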